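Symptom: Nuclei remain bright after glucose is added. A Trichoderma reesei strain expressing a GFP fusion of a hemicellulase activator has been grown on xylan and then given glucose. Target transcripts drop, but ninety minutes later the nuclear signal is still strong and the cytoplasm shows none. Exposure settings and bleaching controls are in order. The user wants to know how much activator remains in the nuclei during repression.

Possible cause: The activator has been degraded, leaving protease-resistant GFP behind. Free GFP appears to leave these nuclei poorly, so an empty-looking cytoplasm excludes nothing. Breakdown inside nuclei is inferred, and the size of the resulting error is unknown.

Test: Pair every image with immediately frozen biomass from the same culture. Prepare cold extracts with protease inhibitors and run an anti-GFP Western blot at about 20 µg per lane. Do not trim away the 27 kDa region, where free GFP runs. Include an untagged strain, a much smaller load of GFP-only extract, and a stable fusion to help detect damage during handling. Measure unsaturated bands, and divide the full-length signal by the summed GFP-specific signal.

Action: Where this intact fraction remains high, accept fluorescence as a proxy. Where it declines, take abundance from the full-length band, corrected for loading. Blot nuclear fractions to obtain the nuclear amount, because whole-cell extracts cannot give it.

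If no blot is possible: Record persistent nuclear fluorescence and state that intact activator was not measured and may have decreased. Do not conclude that it remains present but inactive.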